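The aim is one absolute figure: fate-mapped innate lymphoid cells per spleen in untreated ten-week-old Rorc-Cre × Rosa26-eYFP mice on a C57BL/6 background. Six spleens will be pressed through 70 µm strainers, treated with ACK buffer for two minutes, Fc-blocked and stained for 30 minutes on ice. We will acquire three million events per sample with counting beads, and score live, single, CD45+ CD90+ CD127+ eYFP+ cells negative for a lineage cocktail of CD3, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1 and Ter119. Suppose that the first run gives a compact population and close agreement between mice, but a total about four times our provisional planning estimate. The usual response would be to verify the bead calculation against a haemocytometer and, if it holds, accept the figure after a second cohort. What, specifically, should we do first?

A bead error could multiply every result by the same factor, so it fits the close agreement. But a haemocytometer only checks total cellularity, and a second cohort would repeat any mistake in what you are calling an ILC. Your planning estimate may also simply be low. Losses during straining or lysis would tend to reduce the total, and three million events should make sampling noise far too small to explain a fourfold excess.

That leaves the identity of the cells. Rorc-Cre marks essentially all αβ T cells, because they express RORγt as double-positive thymocytes. Most resting splenic T cells are also CD45+, CD90+ and CD127+. None of your positive markers excludes them, so the whole figure depends on surface CD3 and TCR staining being almost perfect. Those antibodies all recognise the same receptor complex, and a cell with little of it on its surface escapes them together. Assuming a typical 25 million T cells per spleen, a leak of just 0.1% adds 25,000 cells, enough to rival or exceed a rare ILC population. Such a leak could look compact and be very consistent between matched mice.

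This is a risk rather than a diagnosis, and testing it needs evidence independent of surface TCR. CD4 won't do, because genuine LTi-like cells express it. CD5 and intracellular CD3ε are more useful, especially together, since some ILCs can show either alone.

First, restain leftover cells, or one fresh spleen, with your existing panel plus CD5 and intracellular CD3ε in their own channels, fixing with formaldehyde before permeabilising to retain eYFP. Compare your unchanged ILC gate with the conventional T cells in the same tube. If a substantial fraction matches them for both markers, exclude it and recount. If hardly any does, proceed to the bead check and second cohort. I'm confident this is the right order, though contamination may not explain the whole excess.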